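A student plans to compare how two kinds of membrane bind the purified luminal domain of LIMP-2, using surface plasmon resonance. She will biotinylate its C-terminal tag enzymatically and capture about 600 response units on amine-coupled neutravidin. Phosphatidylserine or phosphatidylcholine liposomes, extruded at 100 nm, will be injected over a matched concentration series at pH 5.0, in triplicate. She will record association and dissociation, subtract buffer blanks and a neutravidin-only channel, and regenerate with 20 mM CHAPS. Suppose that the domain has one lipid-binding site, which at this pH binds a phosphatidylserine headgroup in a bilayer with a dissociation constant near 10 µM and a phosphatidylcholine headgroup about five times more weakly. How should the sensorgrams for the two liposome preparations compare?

Let's draw the surface to scale. Six hundred response units is roughly 0.6 ng of protein per square millimetre. For a glycosylated domain of around 60 kDa, that gives us about 6,000 molecules per square micrometre, or one every 13 nm. A 100 nm liposome covers several dozen, and even allowing for curvature and orientation, it could plausibly reach five to ten or more.

Now we ask what happens after the first contact. Each neighbouring domain faces a sheet of headgroups at an effective local concentration of at least millimolar, far above both 10 µM and 50 µM. Sites within reach will therefore be mostly occupied on either membrane. A liposome leaves only when all its contacts release together, so both kinds become practically stuck. Avidity may enlarge the true ratio of their lifetimes, but we cannot see that if both greatly outlast the dissociation phase.

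On the way in, these large particles diffuse slowly, so binding will tend to be limited by delivery to the surface, which is the same for both. Given enough material, it levels off as liposomes crowd the surface. Charge could alter capture rates or packing somewhat, but that would not measure headgroup affinity. Subtracting the neutravidin channel cannot correct any of this, because the multivalent binding occurs through LIMP-2 itself.

We should therefore expect broadly similar sensorgrams, with large responses, possibly thousands of units, and almost flat dissociation until CHAPS is injected. The fivefold preference will be largely hidden, and fitted constants will be misleadingly tight. To recover it, we should capture the liposomes on an L1 chip and inject soluble, monomeric domain at roughly 1 to 200 µM, comparing equilibrium binding at matched lipid loading. Alternatively, we could reduce protein capture to a few response units or less, until dissociation becomes visible and independent of density.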